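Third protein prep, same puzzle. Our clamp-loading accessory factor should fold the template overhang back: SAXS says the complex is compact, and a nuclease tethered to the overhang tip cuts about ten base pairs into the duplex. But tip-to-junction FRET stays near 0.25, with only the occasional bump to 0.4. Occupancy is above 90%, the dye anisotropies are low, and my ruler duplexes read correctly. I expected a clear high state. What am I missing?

My best bet is that the overhang does fold back, but your dyes span the wrong distance. The nuclease places the tip about 3.4 nm beyond the junction. Add linkers and a path around the protein, and the 6 to 7 nm implied by 0.25 is plausible. Compact SAXS dimensions don't require the tip to touch the junction.

Keep the tip dye and move its partner to 5, 10 and 15 base pairs into the duplex, measuring each with and without protein alongside your junction construct. Each step also swings the dye to the opposite face of the helix, so the best position is hard to predict. Inspect a few hundred individual traces per construct, since pooled histograms hide brief excursions. The outcomes separate three possibilities:

1. A stable fold gives protein-dependent FRET peaking near the cut site. Adopt that pair, shifting the dye a few bases if it faces away or weakens binding.
2. A transient fold gives brief high excursions. Cleavage accumulates over rare visits, and your 0.4 bumps could be those visits seen from a distant acceptor or blurred by the camera. Use the pair with the widest reproducible range, and try 5 to 10 ms frames or confocal bursts.
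3. If nothing changes, the tip dye or assay conditions may prevent folding despite binding. Match the cleavage buffer and nucleotide, and move the dye a few bases inward.

If it stays ambiguous, label the protein and map the tip against it. A cleavage time course with excess unlabeled competitor DNA also checks that cutting occurs within one complex. I wouldn't make a fourth prep.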